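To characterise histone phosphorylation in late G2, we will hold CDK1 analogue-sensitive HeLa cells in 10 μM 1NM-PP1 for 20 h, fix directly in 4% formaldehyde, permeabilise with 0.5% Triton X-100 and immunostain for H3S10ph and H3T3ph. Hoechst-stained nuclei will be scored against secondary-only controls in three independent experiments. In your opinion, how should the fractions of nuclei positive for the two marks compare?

Your staining will report the balance of kinase and phosphatase activity at each site in cells held just short of mitosis, so the question is how much each kinase needs CDK1. Aurora B begins phosphorylating H3S10 at pericentromeric heterochromatin during G2, before CDK1 is fully active. Haspin, which phosphorylates H3T3, remains largely autoinhibited until CDK1 primes it for activation by Plk1. Twenty hours in 1NM-PP1 should therefore collect most cells at a point where the first mark can accumulate and the second cannot.

One risk is that cells escaping the block would stain brightly for both marks. This would have to involve a large share of the population to erase the difference, which is unlikely with 10 μM inhibitor and direct fixation, since there is no washout period in which to enter mitosis. Any escapers should also be recognisable by their condensed chromosomes.

The other issue is what the antibodies see. Neighbouring methylation, at K9 for S10ph or K4 for T3ph, can hinder some antibodies, and secondary-only controls reveal neither this nor nonspecific primary binding. If H3S10ph were truly absent, you would see blank nuclei or faint diffuse staining, whereas real G2 signal should form distinct foci that disappear with Aurora B inhibition. Absent H3T3ph would look just like failed staining, so include some mitotic cells from an untreated or released culture. With antibodies that stain those properly, masking is unlikely to account for a large difference.

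I expect the H3S10ph-positive fraction to be much higher, probably most of the arrested nuclei, with focal or patchy staining weaker than in mitosis. H3T3ph should be positive in few or none, mainly the occasional cell that has entered mitosis. Set your scoring threshold to include the G2 foci, since one based on mitotic brightness would undercount H3S10ph.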